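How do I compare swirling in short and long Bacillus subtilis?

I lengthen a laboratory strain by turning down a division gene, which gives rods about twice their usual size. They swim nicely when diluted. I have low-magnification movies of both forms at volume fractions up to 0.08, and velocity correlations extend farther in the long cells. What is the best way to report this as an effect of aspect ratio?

First establish that your rods are separate, because cells stuck together also move together. In E. coli, cephalexin elongation can greatly increase aggregation through Antigen 43 even though isolated cells swim well. The remedy there is to delete its gene, flu. That does not establish what happens in Bacillus, and genetic elongation needs its own check.

Hold both forms at 0.08 for your longest recording time, then examine them at high magnification or compare settling. If they remain dispersed, keep your strain. If they clump, identify the adhesive factor in your organism and remove it from both forms. Verify that the short mutant moves collectively like its parent, and that the long mutant swims properly without clumping.

Next, Fourier transform the velocity fields and compute E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩), with A the imaged area. The peak position q* in dense samples gives the vortex size, π/q*. Report that alongside E(q*) minus its dilute value. Match chamber height as well as volume fraction, since the gap can set vortex size.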